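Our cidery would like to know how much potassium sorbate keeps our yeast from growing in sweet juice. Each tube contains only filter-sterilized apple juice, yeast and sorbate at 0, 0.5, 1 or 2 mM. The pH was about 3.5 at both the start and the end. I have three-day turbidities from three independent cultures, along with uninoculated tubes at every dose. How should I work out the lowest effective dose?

An acid's measured effect on growth can depend on the buffer added with it, even when that buffer is harmless alone. Heavily buffered broths therefore call for tests at several buffer strengths, including zero. Your tubes hold only juice, yeast and sorbate, so there is no added buffer to distort the comparison.

Use a standard dose-response analysis. Subtract each blank, divide by the same culture's sorbate-free value, and plot against dose. Report the lowest dose at which none of the cultures grew, specifying this juice, its pH and the three-day incubation.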